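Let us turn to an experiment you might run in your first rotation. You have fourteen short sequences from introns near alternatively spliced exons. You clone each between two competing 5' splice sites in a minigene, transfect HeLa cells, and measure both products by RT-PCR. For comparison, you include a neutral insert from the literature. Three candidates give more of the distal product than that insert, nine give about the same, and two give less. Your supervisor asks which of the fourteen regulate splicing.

You cannot answer yet, because all fourteen verdicts hang on one insert. It may have been called neutral simply because it lacks exonic enhancers and silencers. But there are hundreds of intronic motifs, each only five to seven bases long, and in this position they usually suppress the intron-proximal site. If your reference contains one, those nine unremarkable candidates could all be suppressors, and the two apparent enhancers could be doing nothing.

So how do you find zero? First, search every control, cloning junctions included, for exonic enhancers, exonic silencers and conserved intronic elements. Use every member of each motif family, since the representative can miss a match. Without a catalog, take mammalian alignments and count five- to seven-base words in the 400 intronic bases on each side of internal exons. Flag those conserved more often than other words of their length, by chi-squared test with Bonferroni-corrected p below 0.001.

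Second, and this matters most, transfect six to nine unrelated, length-matched controls in triplicate. Some sequences shift splicing without any recognized motif, and only comparison will expose them. Repeating one control just measures its bias more precisely.

Third, calculate distal use as distal / (distal + proximal), and compare the controls with each other. Reclassify any that both carries a motif and moves as that motif predicts, and say that you did. Unexplained outliers stay on the plot.

Fourth, test each candidate against the average of the remaining controls, with a t test at p below 0.01, and weigh its effect against the spread among those controls. Finally, repeat the test against the most suppressive one remaining to see which calls survive.

Until then, your nine are unresolved. Remember that position, flanking sequence and cell type can alter an insert's effect, so you must measure it in your reporter. Even a clear hit does not establish a role in the native gene.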